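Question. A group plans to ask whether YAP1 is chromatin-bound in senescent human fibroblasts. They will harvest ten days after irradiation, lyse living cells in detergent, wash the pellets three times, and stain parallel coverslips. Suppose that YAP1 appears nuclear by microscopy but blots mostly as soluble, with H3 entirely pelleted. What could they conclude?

Model answer. The inference depends on a protein staying where it was while its surroundings are dismantled. Disruptive steps break weak contacts before strong ones, creating apparently free material. Thus, when ribosomes are split by removing magnesium, even some true ribosomal proteins drift away from their subunits.

Detergent and washing may likewise have released YAP1, and tightly bound H3 cannot reveal this. Calling YAP1 "nuclear but unbound" could therefore understate its binding. Laboratories have had mixed results, without explanation, so washout is a possibility to test.

Ordinary fractionation usually tracks nuclear YAP1, but this disagreement with imaging is the cue to crosslink before lysis. They should give rinsed cells fresh 1 mM DSP for 30 minutes, quench with Tris, and extract with 6 M guanidine. After five rinses, DTT at 70°C for 10 minutes cleaves the links. Retention in actin-depleted pellets only with DSP would suggest washout. Since insolubility alone does not prove chromatin binding, they should also test whether micrococcal nuclease releases YAP1 from an unreduced pellet, bearing in mind that release may be only partial.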